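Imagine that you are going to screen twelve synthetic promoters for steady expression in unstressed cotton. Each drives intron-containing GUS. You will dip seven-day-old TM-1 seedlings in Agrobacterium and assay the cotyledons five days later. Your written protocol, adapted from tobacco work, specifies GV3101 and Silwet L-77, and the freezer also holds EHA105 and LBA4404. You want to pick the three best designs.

**What could keeping GV3101 cost?**
It could cost about 90% of the signal available from LBA4404, which also gives about fourfold more than EHA105. Those ratios are known only for the GhGPX1 promoter, so your designs may gain much less.

**Why not simply take the brightest strain?**
LBA4404 also induces the wound marker GhWRKY40 the most, and stress could distort a screen for unstressed expression.

**What should you use?**
Reserve LBA4404 for faint signals in questions that stress cannot confuse. Replace Silwet, which raises both signal and marker, with 0.01% Tween 20, which raises only signal, and screen with EHA105.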